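A cell biologist would naturally assume that strong stress is the clearest test of whether cells can build stress granules, which are clusters of RNA and protein. Yet in prostate cancer cells given an androgen receptor blocker, the delay caused by knocking down that receptor appears only under mild stress. Strong stress probably overrides the receptor's help.

Bacterial geneticists meet something similar when they judge a signalling kinase by a reporter that it controls. A badly impaired enzyme can still drive the whole response, so important residues seem unnecessary. Both tests are passed too easily to distinguish weak from normal.

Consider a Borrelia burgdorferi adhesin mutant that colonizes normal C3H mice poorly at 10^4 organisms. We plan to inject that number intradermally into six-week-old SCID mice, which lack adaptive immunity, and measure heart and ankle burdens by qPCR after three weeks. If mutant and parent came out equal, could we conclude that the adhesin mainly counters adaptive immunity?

A challenge chosen for a resistant host is being reused in a permissive one, and an outcome near its limit conceals differences in ability. The inoculum corresponds to the strong stress, and burden to the reporter. A poor colonizer can catch up, probably because burdens level off, so immunity would be credited with too much.

Equality would therefore mean only that no difference was detected at that dose. Pilot both strains in SCID mice at 10^3 alongside 10^4, seeking a dose at which the parent infects reliably and the strains separate. Confirm with about ten fresh mice per group, including a complemented mutant. A persisting gap shows a contribution independent of adaptive immunity, although an additional role in evasion remains possible.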